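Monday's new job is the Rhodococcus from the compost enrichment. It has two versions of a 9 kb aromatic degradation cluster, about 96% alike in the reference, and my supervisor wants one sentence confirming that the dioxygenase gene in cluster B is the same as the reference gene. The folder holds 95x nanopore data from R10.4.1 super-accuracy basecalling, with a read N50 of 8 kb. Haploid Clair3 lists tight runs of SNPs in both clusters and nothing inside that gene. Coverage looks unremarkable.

Those runs of SNPs bother me. With two long, similar clusters that have both drifted from the reference, some A reads may fit B better, and the reverse. A real change in B would then sit among reference-looking bases from A, and Clair3 could skip it even while calling its neighbours. A two-way swap would also explain ordinary coverage. So far I have no evidence of identity.

What I really need is a set of reads that must have come from B. To find them I need the repeat edges, so I'll start with a reference self-comparison: `nucmer --maxmatch --nosimplify`, then `show-coords -rTH -I 60`, throwing out regions matched to themselves and merging the rest.

I'll then check whether the clusters really are more variable than the background, counting in 100 bp windows. Uncalled differences in the pileup go into that count, or I'd be relying on the very calls I doubt.

Allele fractions come next, across A as well as B. Single-copy genes will show me normal noise. If the dioxygenase has much larger mixtures, and one allele is A's, misplaced reads are the likely cause.

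Should I poll several callers? Most stumble in the same way, so I'll use Medaka with the model for our basecaller. It can rescue these variants, though there is too little evidence to assume it always will.

Then comes the decisive part. I'll pull reads that run far into each cluster's unique neighbours, ideally both, and count them. An N50 of 8 kb doesn't tell me how many cross this locus. A de novo assembly spanning the clusters is my alternative. The mixtures should disappear, after which I can compare each consensus with the reference. If they don't, I'll consider an extra cluster or a second strain from the enrichment.

My supervisor gets "identical" only if B's own sequence shows it. If I can't isolate that sequence, I'll write "no variants called; sequence unresolved in a variant-dense repeat."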